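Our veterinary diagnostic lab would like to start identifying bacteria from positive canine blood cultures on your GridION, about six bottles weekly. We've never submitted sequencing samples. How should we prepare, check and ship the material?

I'd send extracted DNA, ideally from a subculture colony, which gives the cleanest identification. Extracting directly from broth saves a day and helps with poor growers, but brings canine DNA and the inhibitory anticoagulant SPS.

For colonies, use a kit with bead beating, such as DNeasy PowerSoil Pro, and extract each colony type separately. For broth, take 1 to 1.5 mL promptly after flagging and use QIAamp BiOstic Bacteremia. Skip any preliminary spin or kit to remove host cells, as these may leave impurities that kill pores. Culture should already have enriched the bacteria enough, and we can filter out canine reads. Include an extraction blank, using uninoculated broth for direct extractions, and freeze a backup aliquot.

Aim for at least 30 µL at 20 ng/µL in 10 mM Tris. Measure by Qubit, since NanoDrop often overestimates. Look for A260/280 of at least 1.8 and A260/230 around 2.0, or at least 2.2 for broth extracts. If they fall short, clean with 1.8× AMPure XP beads and remeasure. Tell us if they stay low or you can't measure these, since pooled samples share the pores.

Ship weekly in labelled screw-cap tubes, overnight with cold packs, early in the week. Include sample IDs, concentrations, extraction method, bottle type and Gram result. Live cultures need prior agreement and usually UN3373 packaging. Call before handling or sending suspected Brucella canis, as it's a laboratory infection risk and cultures may require Category A shipping.

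Contact us beforehand to confirm requirements and turnaround, and start with a few already identified samples so we can check the canine DNA fraction too.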